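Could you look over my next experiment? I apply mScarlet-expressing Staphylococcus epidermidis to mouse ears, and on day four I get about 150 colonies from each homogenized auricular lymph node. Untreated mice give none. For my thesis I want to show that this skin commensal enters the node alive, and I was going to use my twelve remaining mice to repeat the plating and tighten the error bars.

Give six of those mice to microscopy and plate the other six. More plating alone cannot answer your question, because 150 colonies, or several times that, could come entirely from the node's covering and the vessels joined to it. How much this happens with your species is uncertain, and imaging will tell you.

Fix and freeze the nodes with neighboring tissue in place, and cut 10 µm longitudinal sections. Plan to cut right through. If you image a fraction f of a sample containing N bacteria, you expect N × f sightings. Viewing 2% of yours would reveal about three, too few to describe a distribution.

Label B220, CD3 and nuclei, and compare against tissue from an additional control given nonfluorescent bacteria. Acquire complete 40× mosaics that extend past the capsule. For each mouse, record how many intact cocci occupy outside tissue, the capsule or subcapsular sinus, B-cell follicles and the T-cell zone.

Your thesis can argue for live entry on day four if cocci lie in follicles or the T-cell zone and the parallel cultures are positive.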